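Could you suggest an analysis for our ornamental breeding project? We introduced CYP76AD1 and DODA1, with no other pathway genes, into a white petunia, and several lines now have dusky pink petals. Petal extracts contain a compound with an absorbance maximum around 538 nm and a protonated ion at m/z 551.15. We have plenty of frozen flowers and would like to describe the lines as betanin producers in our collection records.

Leave the name open until you have compared retention times with both betanin and gomphrenin I. Your petunia supplied the sugar-attaching enzyme, and its positional preference decides the product. In Nicotiana benthamiana, these two genes are expected to yield chiefly gomphrenin I, probably through glucosylation of betanidin at position 6 instead of betanin's position 5. That rests on little evidence and may not hold in petunia, but your mass and spectrum suit either isomer.

1. Obtain both standards. Gomphrena globosa flowers are a source of gomphrenin I, and beetroot extract marks betanin and isobetanin.
2. Extract frozen, powdered petals on ice in 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. Include untransformed petals and several flower ages.
3. Try C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and confirm that the standards separate.
4. Compare the m/z 551.1 traces and spike with each standard individually. A match grows as a single peak.

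If you specifically need betanin lines, introduce a 5-O-glucosyltransferase.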